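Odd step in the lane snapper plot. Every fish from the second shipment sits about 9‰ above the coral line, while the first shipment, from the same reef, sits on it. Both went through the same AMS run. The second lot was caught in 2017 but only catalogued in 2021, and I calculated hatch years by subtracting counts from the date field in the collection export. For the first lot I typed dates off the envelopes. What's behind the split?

Almost certainly the export's date field holds the 2021 catalogue date rather than the 2017 capture date. That would make every hatch year in the second shipment four years too late. With the coral line falling roughly 2 to 2.5‰ a year, those fish would plot 8 to 10‰ above it, just as you see. The first lot escaped because you used the envelopes.

Compare a few second-shipment envelopes with the export. If it says 2021, recalculate hatch years from the true capture dates and replot, and the points should slide four years left onto the line with no new AMS work. Take the month and day from the envelopes too, because a catalogue month could have thrown off any edge adjustment to the ages. Ask the collection manager which field holds the capture date, and check anything else you've built from that export.

If the field does say 2017, make sure your formula points to that column, then reread a handful of sections from both lots blind. Undercounting would shift points the same way, though missing four rings in every lane snapper would be surprising.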